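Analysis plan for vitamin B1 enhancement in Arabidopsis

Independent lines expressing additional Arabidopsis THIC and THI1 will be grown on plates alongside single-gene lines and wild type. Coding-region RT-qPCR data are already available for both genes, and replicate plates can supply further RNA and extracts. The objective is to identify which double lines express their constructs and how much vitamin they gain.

No line will be excluded for having wild-type transcript totals. In double lines, such totals are compatible with a greater than tenfold gain in free thiamin, probably through downregulation of native THIC and of THI1, despite the latter having no riboswitch.

The primary expression outcome will be construct-specific transcript for each gene, undetectable in wild type and scaled to a weak, validated overexpressor. Totals will be scaled to wild type, with no subtraction between scales.

The primary chemical outcomes will be free thiamin and total B1, reported separately. Tissue will come from the plates sampled for RNA, at a fixed clock time. LC–MS/MS will resolve thiamin, its monophosphate, its pyrophosphate, and the precursors HMP and HET. Half of every extract will receive phosphatase, and its thiamin will be checked against the molar sum of the three untreated vitamers.

Expressing lines will be classed as accumulating or non-accumulating. Suspected silencing will require both absent construct transcript and wild-type-like metabolites.

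Because support for native downregulation is slim, we will test it using native-only untranslated regions. Conclusions will be restricted to seedlings.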